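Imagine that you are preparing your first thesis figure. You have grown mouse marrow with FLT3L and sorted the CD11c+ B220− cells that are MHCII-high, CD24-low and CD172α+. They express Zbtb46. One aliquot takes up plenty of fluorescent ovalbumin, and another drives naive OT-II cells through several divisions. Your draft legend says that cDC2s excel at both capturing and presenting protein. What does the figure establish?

It establishes that something in the tube captures protein and something in the tube primes T cells. Those are probably different cells. Roughly half of such a sort can consist of precursors, descended from common DC progenitors and pre-cDCs, which eat greedily and stimulate badly. They express both MHCII and Zbtb46, so neither marker warns you. Averaging over the tube exaggerates how much a cDC2 captures and underestimates how well it priming-competent each cDC2 is.

To write that legend, you need to take the mixture apart. Keep the cells cold and stain for CD115 and CX3CR1 as well, placing your gates with fluorescence-minus-one controls. Cells with both markers are the precursors. Cells with neither are your functional cDC2s. Among those, CD83 marks the mature cells. Both mature and immature cDC2s prime CD4 cells well, although the mature ones are far better with CD8 cells.

Now repeat both assays on each fraction, expecting the brightest uptake in the precursors. Remember that this applies to mouse FLT3L cultures. Tissues and human cells would need their own validation.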